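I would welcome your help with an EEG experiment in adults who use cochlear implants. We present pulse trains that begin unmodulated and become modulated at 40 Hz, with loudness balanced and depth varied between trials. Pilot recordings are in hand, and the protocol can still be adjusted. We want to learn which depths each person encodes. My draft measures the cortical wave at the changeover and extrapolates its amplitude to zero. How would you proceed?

That extrapolation would make your participants seem less sensitive than they are, or yield no threshold. The change response is usually lost below full depth while encoding persists. Analyze the 40-Hz steady-state response in the same trials, expecting to detect it in most measurable people at half depth.

1. Sample fast enough for each pulse artifact to end before the next pulse. A rate of 262 kHz suits monopolar stimulation at 900 pulses per second.

2. Take the mastoid opposite the implant, referenced to Cz. Before any filtering, interpolate linearly from about 100 µs before each pulse onset to 900 µs after, adapting this to your pulse rate.

3. Confirm a neural origin in everyone, because artifact can also reach significance. Record about five minutes each at 34, 37, 40 and 43 Hz at full depth. Regress unwrapped phase lag in degrees on frequency, and calculate latency in seconds as slope/360. Neural activity gives 30–50 ms and artifact gives almost zero. Phase should also agree across depths without sticking at 0° or 180°. List contaminated participants as unmeasurable.

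4. Cut about 200 two-second modulated segments per depth, each holding whole cycles. Remove the 5% with the largest peak-to-peak amplitudes and compute the others' complex 40-Hz Fourier coefficients.

5. From the mean m and covariance S of the real and imaginary parts across N segments, calculate T² = N·mᵀS⁻¹m. Evaluate F = (N−2)T²/[2(N−1)] on 2 and N−2 degrees of freedom at p < 0.05, and check that random halves agree.

6. Give the shallowest significant depth as an upper bound, with the noise, SD/√N. Flag any deeper modulation that fails. Do not extrapolate these amplitudes either, as they grow little with depth.

A missing response does not rule out encoding. Support is limited to one manufacturer, one apical electrode and depths of at least 25%, and claims about perception would need your own behavioral testing.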